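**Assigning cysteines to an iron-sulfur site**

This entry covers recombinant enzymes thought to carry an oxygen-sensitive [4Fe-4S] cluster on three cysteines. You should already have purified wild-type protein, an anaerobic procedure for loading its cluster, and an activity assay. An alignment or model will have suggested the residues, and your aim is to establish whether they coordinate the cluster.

A reconstituted protein's spectrum shows what it can bind under generous conditions, which may far exceed what it retains through purification. Variants missing one ligand can regain nearly full absorbance and show roughly two-thirds activity.

1. **Build all single, double and triple alanine variants.** Singles alone may be ambiguous and make unreliable negative controls.
2. **Scan immediately after purification, with equal air exposure.** Weak binding is most visible now. Relative occupancy is approximately variant A410/A280 divided by wild-type A410/A280.
3. **Reconstitute uniformly, desalt and rescan at matched concentrations.** Comparing the two stages exposes masked defects, while the triple estimates nonspecific absorbance.
4. **Assay equal protein amounts, titrating enzyme and time.** Nonlinearity compresses differences. Replicate sufficiently to see a 30% loss.
5. **Replace any nearby cysteine, alone and with the neighboring ligand.** This tests whether it fills in.
6. **Look for progressive loss, and verify folding, iron, sulfide and EPR signals.** Misfolding also destroys activity, and absorbance cannot establish cluster type.

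Evidence for such tolerance is limited, so let the full series show how your enzyme behaves.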